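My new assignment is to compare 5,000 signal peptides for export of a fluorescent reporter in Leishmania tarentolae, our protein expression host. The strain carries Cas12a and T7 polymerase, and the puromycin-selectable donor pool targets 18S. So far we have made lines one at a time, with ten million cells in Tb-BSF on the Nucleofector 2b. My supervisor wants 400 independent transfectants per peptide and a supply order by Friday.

I need two million founders. Our usual cuvettes probably give thousands each, so repeating them is impractical. In L. mexicana, cutting gives about 25-fold, and the Lonza Basic Parasite Nucleofector kit adds roughly 20-fold over Tb-BSF, reaching about 1%. I want both gains, along with a tenfold larger cell load. Evidence for the kit is limited and species differ, so that rate is only my starting assumption.

1. I'll calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Here, 2×10⁶ ÷ (10⁸ × 0.01) gives two. I'll order at least four.

2. After validating the 18S crRNA template in our strain, I'll mix 10 µg with 10 µg of linearized donor in 20 µL of water per cuvette, and heat-sterilize it. Longer homology arms are unlikely to help once the site is cut.

3. I'll harvest 10⁸ cells per cuvette, or 20 mL at 5×10⁶/mL, wash once in Tb-BSF and resuspend in 100 µL of kit reagent.

4. I'll add the DNA and pulse the 120 µL once on X-001 in the kit's cuvette. I won't substitute our own cuvettes or volume, because either might contribute to the gain.

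5. Each cuvette goes into 20–50 mL of medium. After six hours I'll add puromycin while maintaining Cas12a selection. The starting dose is 40 µg/mL, which I should check beforehand for this species.

6. I'll subculture at 10⁷/mL, always transferring more than two million viable transfectants.

One cuvette goes first as a pilot, with limiting dilutions plated under selection before appreciable growth. Efficiency equals −ln(fraction of empty wells) ÷ input cells per well. If it came out at 0.25%, I would need eight cuvettes and a larger order. I'll repeat that measurement on the real pool, then sequence the pool alongside the plasmid library to check representation.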